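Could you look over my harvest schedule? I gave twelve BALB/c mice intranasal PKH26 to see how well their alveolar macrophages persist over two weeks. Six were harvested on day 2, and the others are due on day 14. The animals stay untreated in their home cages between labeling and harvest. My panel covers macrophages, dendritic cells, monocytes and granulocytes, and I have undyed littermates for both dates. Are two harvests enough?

Yes, keep your schedule. Extra harvests matter when labeled mice undergo allergen challenge, because dendritic cells can pick up dye during that week and look negative again by the end. Your mice remain untreated, so there is no challenge period for the two harvests to miss.

Set thresholds with the undyed littermates and confirm on both dates that non-macrophage populations are near background. Divide positive alveolar macrophages by all alveolar macrophages, then compare day 14 with day 2, alongside cell counts. A steady fraction supports persistence of the resident pool.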